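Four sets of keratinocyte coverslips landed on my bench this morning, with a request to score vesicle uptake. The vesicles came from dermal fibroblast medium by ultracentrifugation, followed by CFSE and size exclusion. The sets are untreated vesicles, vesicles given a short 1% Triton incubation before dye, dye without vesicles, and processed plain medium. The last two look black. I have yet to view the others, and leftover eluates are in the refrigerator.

I should not expect the Triton set to be black too. Vesicles that withstand detergent, or aggregated protein, could pick up CFSE, clear the column and look just as bright as untreated material. The two dark sets cannot rule that out.

Before using it as a baseline, I will compare the leftover eluates for particle number, fluorescence and electron-microscopic appearance. Bilayers after Triton would mean unfinished lysis, while fluorescent particles lacking them would suggest aggregates. If the spots persist, I will score "cell-associated CFSE-labeled material" and leave vesicle uptake an open question.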